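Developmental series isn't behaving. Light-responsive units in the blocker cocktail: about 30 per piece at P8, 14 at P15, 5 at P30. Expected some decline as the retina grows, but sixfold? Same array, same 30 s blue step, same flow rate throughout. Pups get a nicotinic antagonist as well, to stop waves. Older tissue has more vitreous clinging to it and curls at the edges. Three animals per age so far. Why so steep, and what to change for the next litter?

I suspect poor contact in the older tissue is exaggerating a real developmental decline. Clinging vitreous and curled edges both lift ganglion cells off the electrodes. Retinal growth might explain up to about twofold, but is unlikely to give you sixfold. The next contributor is sensitivity: some ipRGCs, notably M4 cells, have stronger intrinsic responses in pups and may slip below threshold with age, so by P30 blockers may reveal mostly M1 cells. Third, mature retina needs more oxygen, so a flow rate that suits P8 may be marginal at P30.

Your existing recordings should help separate these. Compare spike amplitudes and the fraction of covered electrodes with activity before blockers, and map where the responders sit. Small spikes and silent edges point to contact. Large, plentiful spikes with few responders point to sensitivity, while activity that fades through the session suggests oxygen. Recalculate yield per area of well-contacted retina and see how much of the sixfold remains.

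For the next litter, concentrate on the vitreous. Try 5 to 10 minutes in collagenase and hyaluronidase, testing on spare tissue first and going gently with pups, then peel it away with forceps. Cut smaller pieces from a matched eccentricity, trim the curling rim, and hold them flat under dialysis membrane with a light weight. Perfuse all ages at about 5 to 6 mL/min and 32 to 34 °C. Use the nicotinic antagonist at every age too, so the cocktail is no longer a confound.

Dark adapt for an hour and keep your usual step for comparison, then add 60 s steps up to about 10^15 photons/cm²/s, at least five minutes apart. At P30, prepare one eye the old way and one the new way, which tests the preparation within each animal.

If the drop persists with good contact and bright light, stain the recorded pieces for melanopsin to distinguish fewer cells from weaker responses. At P30, you can also look for weak cells before adding blockers, using cone-matched, rod-saturating steps of high and low melanopsin excitation. Extra late firing to the high step, without a matching onset difference, marks a putative ipRGC. Accept cells passing either test, but compare ages on the blocker counts, since P8 lacks mature rod and cone input. This may not work in every preparation, so check it against a melanopsin knockout. I'd build up to five or six animals per age, across litters, before putting a number on the decline.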